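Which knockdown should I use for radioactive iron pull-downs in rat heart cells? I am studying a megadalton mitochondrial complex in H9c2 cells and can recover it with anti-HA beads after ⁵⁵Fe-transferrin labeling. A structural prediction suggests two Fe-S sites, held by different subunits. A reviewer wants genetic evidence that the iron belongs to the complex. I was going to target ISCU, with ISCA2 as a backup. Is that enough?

Target the subunits that hold the two sites. That is the choice most likely to give you an interpretable answer.

Cells lacking ISCU turn up iron uptake and deposit the surplus in mitochondria. With a big particle, some of it can reach the beads, probably as aggregates. Genuine signals may be just a few times background, so you could lose both clusters and still count more iron. Subtracting beads from a knockdown-matched control has not been shown to fix this.

Here is how to run it.

1. Make sure the HA tag sits on a subunit that ligates neither site. Put the same tag on an unrelated mitochondria-targeted protein as your blank.
2. Knock down the ligating subunits for both sites together, since a surviving cluster would still contribute counts. Give siRNA on days zero and three, start labeling on day three, induce your bait on day four if it is inducible, and lyse on day six.
3. Measure ⁵⁵Fe per milligram in each lysate. Proceed only if the values are close, because steady cellular iron is the reason this design works.
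4. Express bead counts per amount of input protein. The intact complex should exceed the blank, and the depleted one should move toward it. Probe for bait and partners to reveal any assembly defect.
5. Reintroduce siRNA-resistant wild-type and cysteine-substituted subunits, and score function and assembly. You need wild-type rescue and demonstrated mutant expression before blaming the cysteines.

Your ISCA2 backup avoids the overload, but a decrease would not establish a [4Fe-4S] cluster, because the dependence can be indirect. Assigning the type requires structural or spectroscopic data.

This advice rests on little published evidence, and not every lab sees the same thing. If you still want the ISCU experiment, first check whether it increases lysate iron and blank-bead counts in H9c2 cells.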